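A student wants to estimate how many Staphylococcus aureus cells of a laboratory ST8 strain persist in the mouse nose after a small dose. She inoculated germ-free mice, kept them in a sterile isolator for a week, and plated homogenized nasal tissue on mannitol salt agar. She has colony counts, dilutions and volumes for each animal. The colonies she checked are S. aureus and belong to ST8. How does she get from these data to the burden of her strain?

Colonies arise from two possible sources, so total burden is T = I + R, where I descends from the inoculum and R from resident S. aureus. Ordinary purchased mice can carry ST8 residents, making T large even when I is zero. Separating the terms then requires shipment screening and typing finer than sequence type.

These mice were germ-free and stayed isolated, so R = 0 and I = T. The usual calculation holds: colony-forming units per nose equal colonies multiplied by the dilution factor and homogenate volume, divided by the volume plated.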